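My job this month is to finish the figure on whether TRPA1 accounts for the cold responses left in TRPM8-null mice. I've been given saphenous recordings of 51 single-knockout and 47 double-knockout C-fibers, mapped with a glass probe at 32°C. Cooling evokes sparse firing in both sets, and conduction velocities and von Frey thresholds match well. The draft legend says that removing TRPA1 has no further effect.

That legend goes beyond the data. With roughly fifty fibers, 3/n leaves room for an unsampled class of about 6%. Suppose it fires vigorously and disappears in the double knockout. My two datasets would look just as they do now. The matching mechanical thresholds and velocities don't reassure me, since rare cold fibers can be unremarkable on both.

The missing experiment is an ice search in each line, plus wild types. First I'll raise the bath to 34°C and speed up the flow, because 32°C may sit right on their threshold. Then I'll sweep a small cube just above the corium, avoiding contact, for at least 100 logged filaments per genotype. When a spot fires at once, I'll isolate the unit, rewarm it, ramp to about 7°C in 60 seconds and probe it.

Ice-found units get their own panel showing spike count, peak rate, threshold and adaptation. Prevalence stays with probe-found units, which I should also record from 34°C. Any difference will rest on few fibers, so I'll want equal search effort and a TRPA1 blocker test before rewriting the legend.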